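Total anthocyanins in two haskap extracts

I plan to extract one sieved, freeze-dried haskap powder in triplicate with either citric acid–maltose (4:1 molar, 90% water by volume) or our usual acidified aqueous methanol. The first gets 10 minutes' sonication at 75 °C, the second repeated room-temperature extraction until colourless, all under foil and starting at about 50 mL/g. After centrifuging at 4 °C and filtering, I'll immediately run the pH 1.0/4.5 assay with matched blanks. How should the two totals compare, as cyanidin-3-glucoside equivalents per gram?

I'll start with what citric acid and maltose might do besides dissolving pigment. At 90% water, this is essentially a sugary solution of roughly 0.5 M citric acid near pH 2, which favours the stable flavylium form. Could it select or modify particular anthocyanins? Haskap pigment is overwhelmingly cyanidin-3-glucoside, with smaller amounts of similarly water-soluble glycosides, so even a large bias among the minor ones would barely move the total. Ten minutes in dilute organic acid should cause little hydrolysis or esterification, and the assay responds similarly to the related pigments anyway.

Heat and sonication could destroy some colour, but half-lives at this acidity and 75 °C are generally hours, so I'd expect a loss of a few percent. The acid also restrains browning enzymes, and the foil deals with light. Cold centrifugation should not precipitate such dilute, soluble pigment, and a filter should retain little once its first portion is discarded.

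Citric acid could also pull down the pH 4.5 buffer, leaving colour that gets subtracted, which a matched blank would not correct. However, roughly 20 mg/g at 50 mL/g gives 0.4 g/L, requiring about thirtyfold dilution. That leaves under 20 mM citric acid against the usual 0.4 M acetate, shifting the pH by around 0.1 and the result by perhaps a percent. The same dilution makes solvent effects on the spectrum small.

So I expect similar totals, with the citric acid–maltose value probably a little lower, at roughly 80–95% of the methanol value, mainly because one extraction leaves some pigment in the wet pellet while the repeated one recovers it. I'd calculate each from its actual final volume, including all pooled methanol washes, and read the ratio as a fair measure of recovery against exhaustive extraction.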